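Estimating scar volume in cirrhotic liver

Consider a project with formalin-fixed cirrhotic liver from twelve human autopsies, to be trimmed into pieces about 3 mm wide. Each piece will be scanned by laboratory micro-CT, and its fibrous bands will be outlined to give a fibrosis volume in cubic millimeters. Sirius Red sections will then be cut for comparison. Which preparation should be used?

Outlining scar requires visible boundaries, and unoptimized paraffin scans give only coarse liver architecture. Optimized ones can reach nuclei, but performance differs among labs. First scan a narrow core for hours to days with drift correction and phase retrieval, and check its boundaries against Sirius Red.

If they are unclear, freeze-dry neighboring tissue, which gives visibly finer detail than unoptimized wax and preserves Sirius Red staining. Immerse it for 24 hours in 9.5 mL of 4% formaldehyde and 0.5 mL of glacial acetic acid. After washing, use 50, 60, 70, 80, 90, 96 and 100% ethanol for 30 minutes apiece. Snap-freeze in liquid nitrogen, lyophilize for 24 hours, scan dry at about 3.3 µm per pixel, rehydrate and embed.

Measure every piece before and after processing. Very limited evidence puts the remaining volume near 30%, and scar need not shrink like parenchyma.

Will this certainly give accurate volumes? No. The contrast gain is unmeasured, and shrinkage alters absolute values. Keep paraffin if its boundaries match the section. Otherwise, adopt drying if they match better, and report dried volumes alongside each piece's shrinkage.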